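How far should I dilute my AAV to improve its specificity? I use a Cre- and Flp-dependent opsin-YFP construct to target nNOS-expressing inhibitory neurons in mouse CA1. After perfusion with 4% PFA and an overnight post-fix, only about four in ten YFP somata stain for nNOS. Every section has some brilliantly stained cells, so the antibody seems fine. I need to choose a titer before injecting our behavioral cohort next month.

An overlap count arises from two events: the virus labels a cell, and the antibody detects whatever nNOS remains accessible after fixation. Standard 4% PFA can conceal nNOS, probably through epitope masking, so perhaps half of your correctly targeted somata could look negative. Your brilliant cells show only that strong expressers remain visible. Diluting now could sacrifice opsin expression to cure a leak you do not have.

Repeat the measurement before choosing a titer.

1. Most importantly, switch to a brief fix in 1% PFA in 0.1 M phosphate buffer, pH 7.4, with no 4% perfusion. Simply dropping the overnight step may not restore staining.
2. Find a workable time. As an untested starting point, deeply anesthetize and decapitate the mice, then immerse hippocampal blocks for one, two or four hours at 4°C. Take the shortest that keeps YFP and morphology intact throughout.
3. Prepare 4% tissue too, from mice with the same stimulation history, since activation may alter staining.
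4. Rinse promptly. Support the soft blocks in agarose for vibratome cutting, or cryoprotect and freeze them. Cut sections of about 50 µm and stain everything together.
5. Confirm in thin optical planes that the signal is inside each YFP cell. Pyramidal somata and dendrites stain after light fixation, so do not treat them as negative controls.
6. Report 100 × double-positive somata / all YFP somata for each mouse, with its fixation. Look at processes too. Cells positive only there are missed, so your percentage is a minimum.
7. Test leak directly in injected mice lacking Cre and others lacking Flp.

Support for this approach is still slim, and antibodies differ, which is why you need the side-by-side staining. If overlap becomes high and the recombinase controls are blank, keep your titer. If those controls express YFP, a dilution series is justified.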